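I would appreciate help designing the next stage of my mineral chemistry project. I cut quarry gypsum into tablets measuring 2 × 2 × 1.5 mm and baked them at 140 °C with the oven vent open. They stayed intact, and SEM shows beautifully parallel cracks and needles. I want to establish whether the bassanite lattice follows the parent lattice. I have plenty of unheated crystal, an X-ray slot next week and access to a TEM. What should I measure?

Your most important move is to grind some of the unheated crystal before baking it. Expect the tablets to be essentially random inside despite their surfaces. Water probably accumulates in internal cavities, even with the vent open, and causes dissolution and reprecipitation. Bulk X-ray patterns then hide any oriented outer layer.

1. Prepare micrometre grains that pass a 35 µm sieve. Weigh the powder and some fresh tablets, then heat both uncovered at 130 °C for one hour.

2. Reweigh them and divide the percentage mass loss by 15.7 to estimate the fraction converted. A loss near 20.9% means soluble anhydrite, which quickly returns to bassanite in air. Store everything under dry nitrogen.

3. Deposit the powder from absolute ethanol onto carbon-coated grids. Collect electron diffraction immediately from several grains and positions, aiming to stay below roughly 3,000 electrons/Å². Single-crystal spots from a porous grain that started as one crystal support inheritance.

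4. Check for beam damage. Losing weak h0l reflections with odd l signals insoluble anhydrite. Index any new rings, since they may be CaO.

5. Rotate the tablets through 360° in 5° steps, using Mo-Kα radiation and an area detector, and calculate pole figures.

6. Heat another fresh tablet at 100 °C for 30 minutes and view it in transmitted light while it is still transparent. Cavities and jumbled fibres support the trapped-water explanation.

State your cell setting. The gypsum chains lie along [101] in I2/a or I2/c, or [100] in C2/c, and should become bassanite's c-axis. Proving that requires indexing the parent too.

The evidence for this size effect is narrow, and each electron pattern samples only a few hundred nanometres. The crossover thickness is unknown, so measure a thickness series with one technique if you need it. Humid or sealed heating may change how even fine grains behave.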